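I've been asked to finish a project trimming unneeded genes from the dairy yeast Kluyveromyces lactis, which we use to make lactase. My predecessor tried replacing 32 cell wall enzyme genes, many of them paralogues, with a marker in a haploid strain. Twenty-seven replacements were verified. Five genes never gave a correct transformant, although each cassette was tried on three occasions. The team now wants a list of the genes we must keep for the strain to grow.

It would be easy to hand over those five names, but all I know is that five cassettes produced no mutants. A locus that targets poorly will do so on every occasion. With so many paralogues, I expect few individually essential genes, so technical failures could well be the majority.

I'll start by finding f, our failure rate on genes known to be dispensable. If it were 0.15, then 32 × 0.15 gives nearly five failures without any lethality. I have no measured value for this strain yet, and a handful of controls will give only a rough one.

Assuming essential genes always fail, the probability that one of my five is essential is p / [p + (1 − p)f], where p is the essential share of the set. With that trial f, I get about a quarter at p = 0.05 and about four fifths at p = 0.4. Twenty-seven viable mutants put me near the low end.

So today all five become "Undetermined (no correct transformants)". Then I'll search for verified deletions in earlier work. Predictions from baker's yeast or genome-wide screens get their own column, and I'll be wary of knockdown defects, which a clean deletion may not reproduce.

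For the unresolved genes, I'll flank the catalytic region with loxP sites and induce Cre. I need PCR confirmation of excision, evidence of protein loss where I can detect it, and growth curves beside mock-induced cells over enough divisions to dilute the existing enzyme.

If verified inactivation stops proliferation, I'll write "Essential", ideally after checking a second clone. If a verified mutant keeps dividing, I'll write "Dispensable in vitro" and name the evidence. Growth rate goes in separately, because a viable but slow strain matters for production. Whatever I can't test remains undetermined and is left out of the essential total.

I'll also tell the team that these calls cover single losses in our medium. Removing several paralogues together will need its own test.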